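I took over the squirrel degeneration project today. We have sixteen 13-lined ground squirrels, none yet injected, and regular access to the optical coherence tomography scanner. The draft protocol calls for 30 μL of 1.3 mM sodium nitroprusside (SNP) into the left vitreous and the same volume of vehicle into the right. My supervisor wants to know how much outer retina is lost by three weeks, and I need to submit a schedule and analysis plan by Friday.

The natural first move is to divide left-eye thickness by right-eye thickness and call the shortfall degeneration. But at this dose, SNP can damage the vehicle eye as well. With equal baselines and fractional losses t and c in the treated and opposite eyes, I would be measuring 1 − (1 − t)/(1 − c). If the left lost half and the right a quarter, I would report only a third. Equal losses would give zero. Subtracting the right eye's change from baseline would also discard real damage.

What I need most is a reference that SNP cannot have touched, so this is my plan.

1. I will randomize six animals to vehicle in both eyes and ten to the drafted injections, balancing age and season. The treated group is larger because some may not respond.
2. I will scan every eye before injection and on days 1, 3, 7, 14, and 21. Early distortion takes a week or two to settle, so I will judge thinning from day 14 onward.
3. Because lesions are patchy, I will collect volumes and follow several registered locations, recording outer retinal thickness, outer band integrity, and lesion extent.
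4. I will calculate each eye's loss as 1 − follow-up/baseline. My headline result will be mean loss in SNP eyes minus mean loss in control animals. Each control's eyes get averaged first, since the animal is the independent unit.
5. I will run that comparison again for the treated animals' right eyes. A colleague masked to treatment will grade the scans, and I will report how many eyes are affected.

The evidence for opposite-eye injury is slim and lacks histology. Neither the mechanism nor the typical bias is known, so I cannot apply a correction factor or assume that leaving the right eye uninjected would protect it. Step 5 will show what happens in our colony.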